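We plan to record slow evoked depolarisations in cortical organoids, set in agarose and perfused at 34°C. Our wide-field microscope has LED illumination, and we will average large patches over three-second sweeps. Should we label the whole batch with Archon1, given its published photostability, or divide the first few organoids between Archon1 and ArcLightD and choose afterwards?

Most people would worry about movement, but the agarose should hold your organoids still. I would look instead at the averaging, which pools everything that shines in a thick specimen.

Whenever the specimen contributes light or colour of its own, changes in that contribution get credited to the target. Bacteria in brown wood hydrolysate can lighten the liquid as they multiply, probably by breaking down its components, so optical density may stay flat in a growing culture.

Your organoids' native glow could likewise ebb beneath the indicator. Since Archon1 brightens on depolarisation, you would underestimate slow responses and might report a hyperpolarisation after them.

Take the second route. Stability in single cells under a laser does not predict drift in wide-field tissue recordings. In lamp-lit brain slices, expect Archon1 to be dimmer than ArcLightD and to lose 4–5% in three seconds, against about 2%. Fading autofluorescence is the probable but untested cause, the evidence is thin, and for organoids this is only a suspicion.

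To settle it, record unstimulated sweeps with each indicator at your intended intensity and duration. Compare resting brightness and percentage loss before filtering, and image unlabelled organoids through both filter sets to estimate their share. Then weigh each indicator's drift against its evoked response before committing the batch.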